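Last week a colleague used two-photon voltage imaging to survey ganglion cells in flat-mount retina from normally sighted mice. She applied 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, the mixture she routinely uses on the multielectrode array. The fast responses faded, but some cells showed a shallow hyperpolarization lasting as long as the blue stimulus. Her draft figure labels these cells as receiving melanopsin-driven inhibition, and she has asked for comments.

The label is premature until she has added 1 μM ACET, a selective GluK1 kainate antagonist. Her mixture can leave some cone transmission to OFF bipolar cells intact. The excitation they supply in darkness then falls during illumination and returns afterward, giving sustained hyperpolarization and sometimes a burst. Experience on the array cannot exclude this, because a small voltage drop may leave population firing looking unchanged.

She should follow the same cells through control medium, L-AP4, all three drugs, and then added ACET, using 15-second steps across about 11 to 13.5 log photons/cm²/s. She should compare the closing five seconds with baseline and assess offset separately. A preparation left equally long without ACET will control for slow wash-in and bleaching.

A dip that is similar across intensities and largely removed by ACET points to OFF leakage. Melanopsin drive should survive ACET, require bright light, and rise and decay slowly. Support for leakage is limited and laboratories disagree, so she should confirm the ACET comparison with a patch electrode.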